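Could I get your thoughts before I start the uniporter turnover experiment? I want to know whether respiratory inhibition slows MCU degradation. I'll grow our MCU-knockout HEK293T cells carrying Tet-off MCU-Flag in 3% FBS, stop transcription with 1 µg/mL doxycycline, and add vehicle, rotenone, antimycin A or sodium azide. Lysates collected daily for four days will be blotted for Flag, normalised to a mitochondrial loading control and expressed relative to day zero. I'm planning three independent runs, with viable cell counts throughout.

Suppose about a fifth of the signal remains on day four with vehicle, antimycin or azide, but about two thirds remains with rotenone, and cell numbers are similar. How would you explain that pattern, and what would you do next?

Your numbers correspond to apparent half-lives of roughly 1.7 days with vehicle and seven days with rotenone. Because division also dilutes Flag relative to the loading control, I would first consider growth arrest. However, that would require about threefold more expansion in the other groups, which your similar counts exclude.

Doxycycline can inhibit mitochondrial translation, and four days at 1 µg/mL may modestly affect respiration. But every arm receives it, including the vehicle arm in which MCU disappears readily. It would need a large interaction specific to rotenone to create this pattern, so I would keep your design.

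Rotenone also has other targets, notably microtubules at higher concentrations. That is a less direct explanation for stabilising an inner membrane protein, though it is a reason to confirm the target genetically.

I would read the result as slower MCU degradation caused specifically by Complex I perturbation, since blocking Complex III or IV does not reproduce it. One plausible mechanism is that working Complex I promotes turnover of nearby MCU, through contact or local oxidation, and rotenone interrupts this. Next, repeat the chase after depleting a Complex I subunit, confirming that the transcript shuts off equally and that antimycin and azide inhibit respiration throughout. If genetic disruption also stabilises MCU, test its association with Complex I by co-immunoprecipitation or proximity labelling, with and without rotenone, and check whether endogenous MCU and uniporter activity rise.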